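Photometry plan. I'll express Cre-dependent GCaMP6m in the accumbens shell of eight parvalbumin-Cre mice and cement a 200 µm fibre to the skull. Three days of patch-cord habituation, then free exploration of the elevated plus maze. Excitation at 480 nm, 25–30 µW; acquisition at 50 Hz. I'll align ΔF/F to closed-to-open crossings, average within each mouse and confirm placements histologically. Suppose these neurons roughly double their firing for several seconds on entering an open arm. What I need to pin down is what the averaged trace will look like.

The fibre collects summed fluorescence from the labelled cells near its tip, so the trace represents population firing smoothed by calcium handling and GCaMP6m kinetics. The indicator rises over roughly a tenth of a second and decays over roughly a second. A rate change lasting several seconds is slow enough to follow, and 50 Hz samples it amply.

One concern is the cell type. Accumbens parvalbumin neurons are sparse, admit little calcium per narrow spike and buffer it strongly, so single spikes will be invisible. Buffering mainly slows and blunts brief transients, however, while sustained doubling still raises average calcium. Erasing the response would require an indicator already near saturation, which is unlikely across the population at ordinary firing rates. Resting fluorescence and tissue and fibre autofluorescence will dilute the fractional change without reversing it.

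A second concern is that single-wavelength recording cannot separate calcium from movement or blood-volume changes, and artefacts locked to crossings survive averaging. A cemented fibre, habituated animals and ordinary walking should keep mechanical effects small. Haemoglobin absorption might contribute roughly a percent, enough to distort the tail but likely to dominate only if expression is poor. Comparing similarly fast movements within the closed arms would help check this. Bleaching at 25–30 µW is too slow to shape an event lasting seconds.

The averaged trace should therefore show a smooth positive hump, beginning around the crossing, building over roughly one to two seconds, staying elevated while firing remains high and returning towards baseline over a few seconds afterwards. Variation in crossing times, or activity starting in the centre zone, may make it rise slightly before time zero. A rough amplitude is a few percent ΔF/F, depending on expression and placement, far short of the 100% that a literal doubling of fluorescence would give.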